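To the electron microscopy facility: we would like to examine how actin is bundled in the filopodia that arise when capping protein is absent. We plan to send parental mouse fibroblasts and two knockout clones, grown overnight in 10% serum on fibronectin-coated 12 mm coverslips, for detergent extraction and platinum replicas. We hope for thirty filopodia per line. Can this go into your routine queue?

Thank you for the details. All your samples share one strongly adhesive surface, and the structure you want is one that cells must push out from their edge. Extensive attachment can prevent such outgrowth, probably because a widely spread membrane resists further deformation. No gain in resolution will recover a structure that never formed.

With your coverslips, we would expect to spend the session looking at thick actin cables. The few filopodia we found might be the ordinary background population, and you could end up describing those as the product of the knockout, or reporting that it produces none.

Please run a light microscopy pilot first. Fibronectin hides the extra filopodia of capping protein knockout fibroblasts and favours stress fibers and focal adhesions, while bare glass and poly-L-lysine let numerous filopodia appear. Seed every line sparsely on all three, with serum unchanged. For poly-L-lysine, try 0.01% for 30 minutes and rinse with water.

Stain with phalloidin at, say, 3, 6 and 18 hours, and take the earliest time when all lines have attached and parental spreading is stable, since glass can grow stickier as matrix accumulates. Film some live cells too, so that we don't prepare replicas of retraction fibers. Then send us all three lines on the surface that gives the clearest excess of growing filopodia.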